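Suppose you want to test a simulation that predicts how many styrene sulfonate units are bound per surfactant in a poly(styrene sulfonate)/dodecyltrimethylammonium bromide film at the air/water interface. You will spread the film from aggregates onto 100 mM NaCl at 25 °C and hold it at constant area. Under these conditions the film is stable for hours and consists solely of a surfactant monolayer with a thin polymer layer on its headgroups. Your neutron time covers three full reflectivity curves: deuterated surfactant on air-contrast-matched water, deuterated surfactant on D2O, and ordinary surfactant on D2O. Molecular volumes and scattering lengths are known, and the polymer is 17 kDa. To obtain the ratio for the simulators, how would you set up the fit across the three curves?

The ratio needs two surface amounts, and the three curves carry them unequally. Deuterated surfactant on air-matched water mainly measures surfactant, although the polymer scatters enough that I must include it. On D2O, the polymer shows up by displacing strongly scattering solvent, most clearly with ordinary surfactant. So the curves need to be fitted together.

The salt is there to set ionic strength, but it also supplies chloride, which can compete with sulfonate for the headgroups. Sodium can likewise accompany sulfonates that touch no surfactant. I therefore cannot impose one monomer per surfactant, as that would assume the answer. The salt's own contribution to subphase scattering is tiny, and bromide should be largely displaced by the vast chloride excess.

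D2O could change a polymer's scattering length through exchange, but neither styrene sulfonate nor this surfactant has labile hydrogens. Leftover aggregates or multilayers would spoil a simple slab model, yet the stated structure excludes them, and hours of stability make drift unlikely. The 17 kDa mass does not enter, since I am counting repeat units.

Changing contrast also means spreading a new film, and constant area does not guarantee identical coverage. Still, with the same spreading procedure I expect similar films, and freeing everything for each curve would discard the constraint that reveals the polymer. Its layer thickness and volume fraction will trade off, but their product should be better determined.

I would co-refine one model with tails, hydrated headgroups and hydrated polymer, sharing the structure across all three curves. I would fix molecular volumes, scattering lengths and calibrated intensity scales, use a common capillary-wave roughness, and require equal numbers of heads and tails. The polymer amount stays free, including any within the headgroup layer. The ratio is polymer volume per area divided by monomer volume, over tail volume per area divided by tail volume, with its interval taken from the joint posterior. My one check would be to let coverage vary modestly between films and see whether the ratio stays within that interval. I am fairly confident in this setup, with the polymer amount likely to dominate the uncertainty.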